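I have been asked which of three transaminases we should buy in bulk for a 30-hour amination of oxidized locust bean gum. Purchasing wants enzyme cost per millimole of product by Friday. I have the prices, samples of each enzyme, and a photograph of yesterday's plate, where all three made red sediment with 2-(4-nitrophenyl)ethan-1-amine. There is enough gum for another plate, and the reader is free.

Run a new plate upside down under clear adhesive film, and read it upright through that one film throughout. My costs will be only as good as my yields. Resuspending yesterday's sediment would give opaque wells with errors I cannot size, whereas inverted shaking gathers the solid on the adhesive in a transparent layer I can calibrate.

1. I will set up four 200 µL wells per enzyme with gum, 0.15 mg/mL transaminase, 10 mM donor and 20 µM pyridoxal phosphate in 50 mM HEPES, pH 7.5. Blanks and 0.1–1.0 mM pyruvate reactions go alongside.
2. I will press optically clear PCR film over every well, read the baseline, and shake film side down at 600 rpm and 37 °C, checking that liquid meets the adhesive without leaking.
3. At each time point I will turn the plate over, average nine positions per well at 440 nm, and return it inverted. The film stays on, because a fresh one would lack everything deposited earlier.
4. Once the standards finish, at about 24 hours, I will confirm depletion by HPLC if I can and fit their line. Product in mM is (blank-corrected absorbance − intercept) / slope. Anything above 1.0 mM needs repeating at a smaller volume with new standards.
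5. After the 30-hour reading, I will peel and rinse the film, stick it on a clean plate, and read it separately from the liquid. Much color left in gelled gum would mean I am underestimating yield.
6. Cost per millimole is then 0.15 g/L × price per gram, divided by product in mmol/L at 30 hours.

I will inspect the whole curves, since the fastest starter may inactivate early. The signal reflects donor consumption and has little independent validation on polymers, so I want the preferred enzyme's product analyzed directly before we order.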